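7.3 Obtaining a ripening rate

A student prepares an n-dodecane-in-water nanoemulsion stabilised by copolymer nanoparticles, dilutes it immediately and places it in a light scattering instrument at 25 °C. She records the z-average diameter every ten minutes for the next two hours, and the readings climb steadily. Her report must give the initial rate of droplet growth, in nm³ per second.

Plot radius cubed against time in seconds, halving each diameter first, and fit a straight line. Provided the points are roughly linear, the slope is the initial ripening rate.

Over weeks of storage, a z-average can conceal broadening in this type of emulsion, and a method that separates droplets by size is then needed. These readings cover only the first two hours of a fresh, diluted sample, when light scattering follows ripening adequately. The student can therefore report her slope with its uncertainty, without projecting it to longer times.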